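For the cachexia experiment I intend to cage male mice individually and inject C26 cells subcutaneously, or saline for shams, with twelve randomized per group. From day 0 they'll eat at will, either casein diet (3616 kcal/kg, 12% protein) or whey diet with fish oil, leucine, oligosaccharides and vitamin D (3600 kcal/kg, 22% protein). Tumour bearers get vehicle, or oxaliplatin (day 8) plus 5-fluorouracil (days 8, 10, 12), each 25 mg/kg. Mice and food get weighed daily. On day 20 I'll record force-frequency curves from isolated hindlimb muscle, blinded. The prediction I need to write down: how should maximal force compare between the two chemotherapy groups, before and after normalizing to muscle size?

Maximal force depends on how much contractile tissue remains and how well it works. Extra protein and leucine support synthesis, while fish oil may restrain inflammatory wasting, so the enriched diet should chiefly preserve muscle quantity.

The groups could also differ in calories eaten. Energy densities differ by under 0.5%, however, and protein intake would only equalize if the supplemented mice ate about 45% less. A smaller sustained appetite difference could contribute, but daily food weights from individually housed mice would reveal it, so free feeding does not undermine the comparison.

Normalization also need not cancel size completely. Force scales with cross-sectional area, which is best estimated from muscle mass, fibre length and density. Body weight would be misleading because it includes tumour and fat. In randomized mice of similar age, muscle lengths should be close, so muscle mass and area should give similar answers.

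The prediction is that the chemotherapy group on the enriched whey diet will produce greater absolute maximal force than the casein chemotherapy group. After normalization, the gap should shrink substantially, leaving similar or only slightly higher specific force. Any remaining advantage would suggest better muscle quality, attributable to the diet as a whole.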